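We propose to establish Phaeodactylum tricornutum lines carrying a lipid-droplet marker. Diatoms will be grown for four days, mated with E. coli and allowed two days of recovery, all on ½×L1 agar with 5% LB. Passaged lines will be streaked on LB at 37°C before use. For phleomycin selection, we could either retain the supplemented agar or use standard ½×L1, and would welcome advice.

Donor carryover is the customary objection, but your streak test will reveal it.

Dropping a nutrient partway through calls for more thought, because feeding can set how cells perform in a later challenge. Omitting LB before conjugation roughly halves both the diatom harvest and the exconjugants per cell, possibly through their physiology, and a few resident bacteria would not warrant that sacrifice.

That loss requires the leaner medium to come before mating, however. Your recipients already have LB then, and will reach selection with transfer and recovery complete. For that stage, agar without LB is the established medium. Take the standard option, and select on ½×L1 with 20 µg/mL phleomycin for 7–10 days.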